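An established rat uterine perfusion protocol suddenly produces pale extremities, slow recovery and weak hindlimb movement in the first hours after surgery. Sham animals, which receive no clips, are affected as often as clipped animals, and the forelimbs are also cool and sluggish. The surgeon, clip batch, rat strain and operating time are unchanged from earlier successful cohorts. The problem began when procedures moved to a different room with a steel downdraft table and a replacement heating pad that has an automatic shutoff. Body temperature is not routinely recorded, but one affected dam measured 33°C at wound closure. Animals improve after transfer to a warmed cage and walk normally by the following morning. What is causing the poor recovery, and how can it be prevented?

The cause is almost certainly hypothermia. The downdraft and steel draw heat away, and the pad is probably switching off. Affected shams, cool forelimbs and recovery with warming all point away from clip ischemia.

- Use a feedback-controlled or circulating water pad without a timer, and test it on the running table for a full session.
- Insulate underneath, drape the dam, and minimize airflow while maintaining anesthetic scavenging.
- Record rectal temperature every five minutes, aiming for 36.5 to 37.5°C.
- Warm all fluids, and recover animals in a partly heated cage until walking.

Weakness that persists once a dam is warm needs veterinary assessment. Flag the affected cohorts too, since hypothermia could alter maternal and fetal outcomes.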